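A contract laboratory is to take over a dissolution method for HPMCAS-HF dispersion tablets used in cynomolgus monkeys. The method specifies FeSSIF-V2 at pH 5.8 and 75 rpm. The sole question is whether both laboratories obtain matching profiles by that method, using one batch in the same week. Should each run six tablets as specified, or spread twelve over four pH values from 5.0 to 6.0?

Batch variation might seem a threat, but both sites draw on the same batch.

Relying on one setting does invite doubt, because it can favour whichever candidate it happens to suit. The rule for choosing time points, for example, can decide whether recorded or simulated neurons show the clearer pattern. With these tablets, good release at 5.8 can hide a sharp decline at 5.0–5.5, probably with crystallization, and so overpredict exposure in fed monkeys.

That error requires carrying the result over to other conditions. These tablets may well release poorly at pH 5.0, but nobody is predicting exposure or ranking formulations. Whatever happens there cannot change whether two laboratories agree at 5.8, and spreading the tablets would halve the relevant replicates. Each site should run six tablets as specified and compare profiles against the agreed acceptance limits.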